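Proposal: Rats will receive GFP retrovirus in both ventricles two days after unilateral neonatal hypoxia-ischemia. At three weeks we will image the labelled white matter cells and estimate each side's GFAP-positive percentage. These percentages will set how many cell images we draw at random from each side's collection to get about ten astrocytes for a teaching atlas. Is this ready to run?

Review: A percentage whose base responds to injury gave me pause, since a moving reference distorts claims about amounts. Knockout B cells, for instance, can seem to divide much faster when their normal competitors have slowed. Likewise, this injection labels fewer cells on the injured side, probably through progenitor loss despite stem cell expansion, so a larger astrocyte share can be mistaken for increased production.

But you need only the chance that a randomly drawn image shows an astrocyte. That is exactly what the fraction gives, whatever the total. Go ahead, and divide ten by each side's fraction to set its draw.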